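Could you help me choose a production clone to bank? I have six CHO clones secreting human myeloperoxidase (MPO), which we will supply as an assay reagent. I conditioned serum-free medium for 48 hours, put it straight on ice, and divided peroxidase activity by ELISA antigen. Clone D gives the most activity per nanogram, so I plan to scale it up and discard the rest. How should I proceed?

Keep all six until you have ranked them again. Hydrogen peroxide in culture irreversibly inactivates MPO, unequally between clones, while the ELISA still counts it. D may simply have suffered least, and ice comes too late.

Repeat the conditioning in complete medium with catalase, shielded from light and renewed daily, alongside catalase-free cultures. Titrate from about 0.5 µM to one dose at which every clone's ratio plateaus. Add 50 nM catalase at harvest. Antibody-capture the MPO and wash before adding TMB, since catalase consumes the assay's peroxide. Measure antigen in separate wells, and choose using the protected ratios.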